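When using puromycin proximity ligation (puro-PLA) to test whether a protein is made in axons, it is natural to assume that a short pulse and a long distance rule out any contribution from the somatic side. Yet in embryonic rat cortical neurons at 9 days in vitro, in microfluidic chambers with 750-µm grooves, 1.8 µM puromycin given only to the somatic side for 15 minutes produces axonal puncta for the endoplasmic reticulum membrane protein Rtn-1C. This signal is weaker than with direct axonal labelling, but above the background with the translation inhibitor emetine. Under these conditions the crossover runs one way: puromycin given only to axons leaves virtually no Rtn-1C puncta in cell bodies.

One possible, unproven explanation is that peptides labelled in cell bodies reach axons within the pulse, although free puromycin might instead spread to axonal ribosomes. Distance and a short pulse do not guarantee that labelling stays on the side you treat, and they do not by themselves establish local synthesis.

Labelling only the axons works for detecting local synthesis, and is sound under either explanation.

1. Give 1.8 µM puromycin only to the axonal compartment for 15 minutes, and fix immediately. Image the cell bodies too, to confirm that they remain virtually unlabelled.
2. Define background by pretreating axons with 40 nM emetine for 90 minutes before the pulse. Check specificity with siRNA against your target, applied only to axons for 24 hours. Each treatment reduces axonal Rtn-1C puncta.
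3. Measure crossover in the other direction by pulsing a sister chamber on the somatic side only and imaging both compartments. Axonal puncta above background reveal crossover for your target, and direct axonal labelling should give a stronger signal than this.

How far crossover extends to other proteins, including soluble ones, or to other neuron types, groove lengths, doses and pulse lengths is not established, so don't assume that your system is free of it. Labelling the whole culture is still appropriate when you only need to detect newly made protein, wherever it originated. Cell bodies also cannot supply labelled protein to axons that were physically severed from them before the pulse.

If you labelled both compartments of intact neurons without excluding crossover, report newly synthesised protein in axons, with its origin unresolved. Call it local synthesis when axon-only puromycin gives signal above the emetine background while cell bodies remain virtually unlabelled.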